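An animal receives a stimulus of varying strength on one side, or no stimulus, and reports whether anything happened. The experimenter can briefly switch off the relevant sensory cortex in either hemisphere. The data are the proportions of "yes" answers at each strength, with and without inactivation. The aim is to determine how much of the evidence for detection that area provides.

Each answer combines an inclination with evidence, so let logit P(yes) = b0 + b1x for strength x.

Contralateral inactivation removes some sensitivity, L. It can also unbalance the hemispheres, favouring "no" by an amount K. The log odds then change from baseline by −K − Lx.

Ipsilateral inactivation largely spares the evidence but reverses the imbalance, favouring "yes". Under symmetry, its change is +K.

Using the ipsilateral side as a control therefore yields −2K − Lx, which counts the bias twice. Inactivating both sides yields −K + K − Lx = −Lx, the sensory term alone.

Accordingly, interleave contralateral, ipsilateral, bilateral and unperturbed trials at all strengths, including zero, with matched suppression per site. Fit b0 and b1 for each, and estimate L as the unperturbed slope minus the bilateral slope. It may be far smaller than the unilateral deficit implies, and in practice unilateral fits can overlook it.

Symmetry is an assumption with mixed support across labs, and it may fail in active sensing or fine discrimination. Before interpreting L, confirm that bilateral b0 and false alarms match baseline.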